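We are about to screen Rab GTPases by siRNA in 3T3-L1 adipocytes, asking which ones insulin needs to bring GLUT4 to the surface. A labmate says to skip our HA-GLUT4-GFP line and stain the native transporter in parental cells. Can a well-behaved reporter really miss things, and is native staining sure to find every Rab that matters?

Yes, a reporter can miss things. One 3T3-L1 reporter line largely overlooks knockdown effects seen in parental cells, although it carries only about twice the usual GLUT4, fractionates normally and responds fully to Akt inhibition. Nobody can tell from those checks whether yours does the same.

And yes, native staining detects most known regulators. It won't find everything: it misses Akt1/2, for example.

Starve parental cells of serum for 2 h in bicarbonate-buffered medium, then apply 0, 0.5 or 100 nM insulin for 20 min. Label live with LM048 (10 µg/ml, 2 h, 4°C), fix with 4% paraformaldehyde and add fluorescent anti-human secondary. Measure total GLUT4 too, because losing the protein can also lower surface signal.

Your reporter could earn a provisional role if Rab10 and Trarg1 knockdowns lower the parental surface/total ratio and lower its own just as far, with matching surface transferrin receptor responses. Even then, important negatives would need repeating in parental cells. Take your labmate's advice and run the Rab screen there.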